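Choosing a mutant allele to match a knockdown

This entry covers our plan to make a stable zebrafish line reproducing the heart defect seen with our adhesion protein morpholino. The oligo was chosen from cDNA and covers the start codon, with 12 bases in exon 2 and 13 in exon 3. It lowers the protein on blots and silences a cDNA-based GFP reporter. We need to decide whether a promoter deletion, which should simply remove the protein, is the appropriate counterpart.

The target is interrupted by an intron in the pre-mRNA. Even about 12 consecutive paired bases can cause retention, so these embryos might make an altered protein that a promoter deletion would not reproduce. Neither the blot nor the intronless reporter excludes this. Evidence for such retention is limited, and its frequency is unknown, so test before choosing.

1. Map the target onto genomic sequence, using genomic PCR if needed. Count consecutive matches on each side of the junction, because these can pair before splicing.
2. Map any backup oligo too. Binding wholly inside an internal exon can cause skipping, even at the start codon or in the 5′ UTR.
3. Run RT-PCR across exons 2 and 3 at the phenotyping dose, since effects can depend on dose. Retained length equals spliced length plus intron length, and partial inhibition gives both bands. Add an intronic primer for a long intron, which may amplify poorly.
4. Add primers in the exons on either side of any targeted internal exon, because detecting the shorter, skipped product requires primers outside it.
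5. Require a larger band to survive DNase, vanish without reverse transcriptase, and be enriched over control-injected siblings. Genomic DNA and ordinary pre-mRNA give the same size.
6. Sequence abnormal products and look for premature stops or a lost start codon, to predict what protein could remain.
7. Quantify correctly spliced RNA against a reference transcript. Nonsense-mediated decay can make the retained band misleadingly faint, while already spliced maternal RNA escapes splice blocking.
8. Confirm the defect with a non-overlapping morpholino and check splicing of close paralogues, because another gene could be responsible.

Choose the promoter deletion if the results support simple, specific protein loss. If an altered protein remains plausible, test its contribution before expecting the deletion to match.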